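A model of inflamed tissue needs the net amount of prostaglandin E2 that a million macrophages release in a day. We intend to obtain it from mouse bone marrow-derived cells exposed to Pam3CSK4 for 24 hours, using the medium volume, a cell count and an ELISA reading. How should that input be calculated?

Net output is Q = CV/(Nt), for accumulated concentration C, volume V, cell number N and time t. Any proportional error in C passes directly into Q.

In these supernatants, ELISA can notably exceed liquid chromatography with tandem mass spectrometry (LC-MS/MS). One tentative description is E = kC + X, where E is the ELISA reading, k represents calibration and X represents other cyclooxygenase products. Replicates remove neither term. The discrepancy varies between laboratories, so assess it locally.

Adding a verified PGE2 concentration S, near the sample level, to medium from stimulated, indomethacin-treated cells gives k = (spiked − unspiked)/S. Test LC-MS/MS likewise, since its accuracy advantage here is unproven. Recalibrate in matching medium and repeat until both give approximately one.

That leaves sample agreement untested, so split three or four stimulated supernatants, frozen immediately. For LC-MS/MS, add 2.1–2.9 ng of PGE2-d4 per 1 mL before extraction so that losses cancel in the PGE2/PGE2-d4 ratio. Resolve PGD2 and read that ratio against accompanying standards.

If the methods agree, calculate Q from ELISA. If ELISA is consistently higher, calculate it from LC-MS/MS.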